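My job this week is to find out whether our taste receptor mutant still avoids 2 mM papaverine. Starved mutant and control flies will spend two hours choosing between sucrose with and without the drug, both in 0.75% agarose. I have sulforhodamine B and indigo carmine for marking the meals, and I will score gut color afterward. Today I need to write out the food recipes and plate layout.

Ordinarily I would reverse the dyes on half the plates, but papaverine food makes indigo carmine harder to see as time passes. With the drug in blue, I could count its consumers as unfed and count mixed feeders as having eaten only plain sucrose. An indifferent mutant might then appear to avoid it. Averaging with the opposite arrangement would remove only half the error.

So both genotypes get the same recipes on every test plate. The papaverine food takes 0.5 mg/mL sulforhodamine B, and the plain sucrose takes 0.25 mg/mL indigo carmine. Only the positions alternate. Since this leaves dye preference uncanceled, I will also offer each genotype red sucrose against blue sucrose.

My index will be (red − blue)/(red + blue + purple), with negative values meaning avoidance. I will report the colored fraction separately and keep plates where it reaches 50%.

The fading has only been described qualitatively. To see it for myself, I can hold blue food with and without papaverine through our storage and feeding times.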